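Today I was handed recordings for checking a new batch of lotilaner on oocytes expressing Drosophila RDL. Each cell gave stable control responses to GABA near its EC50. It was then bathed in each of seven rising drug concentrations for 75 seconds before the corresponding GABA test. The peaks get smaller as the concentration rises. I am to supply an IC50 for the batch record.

Can I read these peaks as plain inhibition? Lotilaner can enlarge a response when it arrives together with low GABA on fly receptors that have never met it. In that situation, the first peak would be a poor guide to block. Here, though, the drug had 75 seconds on the cell before every test, and GABA was near EC50. None of these peaks captures first contact, and an overshoot is not expected after preincubation. The ordinary potency analysis is right.

I will express each response as 100 × test peak / that cell's control peak and plot it against log concentration. If the data run from no block to full block, I will fit remaining current = 100 / (1 + (concentration / IC50)^h), where h is the Hill slope. I will check that the concentrations bracket the midpoint, inspect the residuals, and summarize the fitted values across cells.

The batch record will get the IC50 and its confidence interval, together with the GABA concentration and preincubation time.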